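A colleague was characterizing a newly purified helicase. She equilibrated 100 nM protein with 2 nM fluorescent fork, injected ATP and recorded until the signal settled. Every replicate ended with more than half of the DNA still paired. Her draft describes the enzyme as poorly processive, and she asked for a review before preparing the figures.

Curves like these can arise when a helicase meets DNA before it meets ATP. That sequence can understate activity about twofold, and replicates simply repeat the shortfall. The processivity claim should wait for the following checks, of which the first matters most.

1. Compare enzyme preincubated with DNA and started with ATP against enzyme preincubated with ATP and magnesium and started with DNA. Keep final concentrations and incubation times identical. Begin with five minutes at 37 °C, 2 mM ATP and 10 mM magnesium.

2. Vary the incubation time and ATP level. Estimate ATP spent before mixing as basal kcat × syringe enzyme concentration × time. Extra ATP can inhibit, possibly by changing the magnesium balance.

3. Fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting the second term if one suffices. Compare the rates and the total amplitude, A1 + A2.

4. Assay size-exclusion fractions individually, and check by size exclusion or light scattering whether ATP separates oligomers. Include monomers, which can also benefit.

5. Vary both fork tails, since a short loading tail or missing opposite tail can depress the yield.

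6. Examine single binding events separately by adding ATP with excess single-stranded DNA to preformed complexes. A large drop suggests that most unwinding needs rebinding. Starting with DNA cannot replace this test, because those kinetics include binding. Strands added against reannealing may also trap enzyme.

Confirm that any gain vanishes with an ATPase-dead mutant, and report each amplitude as a yield for its order, substrate and turnover regime. If order makes no difference, examine reannealing, inactivation and ATP depletion. The effect rests on evidence from a single enzyme, its mechanism is unsettled, and reannealing could still cap either plateau.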